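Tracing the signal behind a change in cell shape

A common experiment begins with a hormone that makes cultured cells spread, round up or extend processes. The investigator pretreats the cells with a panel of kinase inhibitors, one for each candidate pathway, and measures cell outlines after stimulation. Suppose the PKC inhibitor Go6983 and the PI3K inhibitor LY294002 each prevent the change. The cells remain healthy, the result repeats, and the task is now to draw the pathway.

Two hits need not mean two kinases. Go6983 and LY294002 both reportedly affect L-type calcium channels, so one shared off-target could explain both results. Replication, viability tests and substrate blots cannot expose this, because a drug can inhibit its kinase while stopping the response elsewhere.

Begin by comparing the drugs' known off-targets at your working concentrations. Most importantly, pair each drug with a chemically unrelated inhibitor, such as a pseudosubstrate peptide for PKC and wortmannin, at up to 1 µM, for PI3K. Verify that these work throughout the assay. Wortmannin decays, so replenish it and check phospho-Akt.

Next, if the cells have functional L-type channels, test nifedipine and diltiazem separately. Also apply pathway activators alone, remembering that they test only sufficiency.

Draw a kinase as required only when independent perturbations agree. If the second inhibitor suppresses the kinase but spares the response, the first hit was probably off-target. Channel blockers have their own off-targets at high doses, so confirm that explanation by channel knockdown and by measuring whether the kinase inhibitors reduce calcium entry.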